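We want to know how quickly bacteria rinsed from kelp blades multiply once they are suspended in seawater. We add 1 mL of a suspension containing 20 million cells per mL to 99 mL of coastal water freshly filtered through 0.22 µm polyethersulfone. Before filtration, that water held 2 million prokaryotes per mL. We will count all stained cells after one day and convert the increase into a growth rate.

A 0.22 µm membrane lets through about a tenth of coastal prokaryotes, so your flask has two sources of cells.

Let S be the suspension's abundance and D its share of the volume. It contributes DS, or 200,000 cells per mL. The seawater originally held N, of which a fraction f passes, so it contributes (1 − D)fN. Therefore,

N₀ = DS + (1 − D)fN.

For polyethersulfone, start with f = 0.12 and allow 0.09-0.15. The medium then adds about 240,000 cells per mL, making N₀ about 440,000. Counting only the inoculum would overstate ln(Nₜ/N₀)/t by nearly 0.8 per day.

That passage range is thinly supported and changes with membrane material, so count your filtrate and your flask at time zero, including dim cells. Use the measured N₀.

Even then, the rate describes a mixture, because about half the starting cells are small plankton, enriched in groups such as Pelagibacterales. Incubate uninoculated filtrate to see how they grow. To follow the kelp bacteria more cleanly, try 0.1 µm filtration and recount, since some cells pass that too.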